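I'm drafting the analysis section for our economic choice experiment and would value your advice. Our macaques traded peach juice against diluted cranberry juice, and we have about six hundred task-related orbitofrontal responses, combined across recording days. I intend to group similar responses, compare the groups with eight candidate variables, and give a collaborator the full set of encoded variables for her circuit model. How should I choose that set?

Fix its size first, from prior evidence or by adding regression variables while each explains at least another 5% of responses. Among subsets of that size, choose the one whose nearest-signed-variable assignments have the highest adjusted mutual information with spherical k-means clusters of your centred, normalised, mirrored responses.

Letting that score choose the size too could cost her model about half its variables, probably because correlated values and day-to-day preference shifts merge clusters. Evidence for that fraction is limited, so simulate known variables under your recording conditions and count the survivors.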